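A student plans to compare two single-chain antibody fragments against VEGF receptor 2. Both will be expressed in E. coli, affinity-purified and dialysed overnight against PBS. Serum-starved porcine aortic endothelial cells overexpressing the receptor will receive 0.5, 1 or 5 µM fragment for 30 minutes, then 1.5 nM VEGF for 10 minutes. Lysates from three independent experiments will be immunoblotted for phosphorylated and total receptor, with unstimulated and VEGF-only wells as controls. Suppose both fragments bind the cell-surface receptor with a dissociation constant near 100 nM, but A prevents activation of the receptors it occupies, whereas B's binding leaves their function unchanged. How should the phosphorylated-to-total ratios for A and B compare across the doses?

Start with how much fragment reaches the receptor. Some may precipitate during dialysis, so measure the concentration afterwards. Cellular uptake will barely deplete micromolar protein, giving roughly 83%, 91% and 98% occupancy. Even losing half the active material leaves over 70% occupancy at the lowest dose.

Endotoxin could survive purification and dialysis, but mimicking inhibition would require it to disable most signalling within 40 minutes. That is unlikely in serum-free medium, and the similarly prepared B provides a check. Detached cells remove both phosphorylated and total receptor, while internalised receptor is still recovered in the lysate, so neither should create a large false difference.

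VEGF could also replace A as it dissociates, if they compete for one site. With a VEGF dissociation constant of roughly 0.1 nM, equilibrium competition would leave about 75%, 60% and 25% of the signal. Nothing given establishes competition, and it would weaken the inhibition without reversing the comparison.

Expect B to stay near the VEGF-only ratio at every dose. A should be much lower, retaining roughly 17%, 9% and 2% of the VEGF-induced increase if signalling tracks unoccupied receptor. Since all three doses approach saturation, the blot may show them all close to the unstimulated baseline.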